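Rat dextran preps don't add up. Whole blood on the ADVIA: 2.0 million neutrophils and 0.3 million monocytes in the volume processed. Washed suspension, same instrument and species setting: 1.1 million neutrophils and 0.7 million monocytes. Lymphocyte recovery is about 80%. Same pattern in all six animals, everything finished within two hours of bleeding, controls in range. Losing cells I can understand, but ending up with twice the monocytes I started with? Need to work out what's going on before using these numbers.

My best bet is that the ADVIA is calling some of your neutrophils monocytes because they've lost peroxidase. Together they fall from 2.3 to 1.8 million, a 78% recovery that matches your lymphocytes. At 80% you'd expect 1.6 million neutrophils and 0.24 million monocytes, so roughly half a million cells seem to have changed category.

The ADVIA separates these cells by size and peroxidase staining, using settings designed for whole blood. Normal controls don't test how it handles washed cells. I'd consider these causes, in order:

- Even gentle dextran isolation makes neutrophils release myeloperoxidase, so they stain more weakly and drift into the monocyte gate. Endotoxin-free reagents, calcium- and magnesium-free buffer, and fewer spins at about 300 g may limit this, but won't make the differential reliable.
- Washing into plasma-free buffer may have shifted the cells' staining or scatter. Resuspend in the rat's own plasma, near the original white cell concentration.
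- Any red cell lysis step may be damaging them. Shorten or omit it.

The size of the shift in rats is uncertain, so check with a stained cytospin or smear of the suspension, counting 400 cells blind alongside a whole blood smear. Among neutrophils plus monocytes, I'd expect about 13% monocytes, against the ADVIA's 39%. Take care with ring-shaped nuclei, which occur in both lineages in rats. Also ask for the saved plots from your six animals, before and after processing. Degranulation moves the neutrophil cloud left in the peroxidase plot, while the pattern in the baso channel, which reads nuclear features, stays put.

If the plots are unclear, run an aliquot after each step next prep and split the final cells between buffer and plasma. If plasma restores the differential, the medium is responsible. A persistent shift points to the cells, and the aliquots show which step changed them.

For recovery, multiply the ADVIA's baso channel total, checked once by chamber, by the manual differential, both before and after processing. Disregard the suspension's automated differential, even if unflagged. If morphology is ambiguous or you need precise monocyte numbers, use flow cytometry with CD45, RP-1 for neutrophils and CD172a for myeloid cells. Unless you kept slides or the core can recover the split from the baso plots, report the existing six as combined neutrophil and monocyte recovery, and explain why.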